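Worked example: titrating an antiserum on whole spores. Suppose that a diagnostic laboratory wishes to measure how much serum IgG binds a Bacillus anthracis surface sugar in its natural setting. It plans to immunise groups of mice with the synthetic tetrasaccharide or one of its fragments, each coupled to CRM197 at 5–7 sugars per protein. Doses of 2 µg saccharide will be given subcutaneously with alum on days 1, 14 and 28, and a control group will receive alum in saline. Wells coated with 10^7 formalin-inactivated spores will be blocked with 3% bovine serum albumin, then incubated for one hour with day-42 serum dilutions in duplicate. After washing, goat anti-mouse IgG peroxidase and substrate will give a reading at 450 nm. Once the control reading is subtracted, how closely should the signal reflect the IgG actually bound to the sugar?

I first compare sugar with antibody. At a rough guess of 10^4 to 10^5 accessible sugars per spore, a well offers 0.2 to 2 pmol, less whatever washes off. Serum containing 100 µg/mL specific IgG, diluted 1,000-fold, supplies about 0.07 pmol in 100 µL. Sugar should therefore be in excess along the dilute part of the curve. Concentrated serum could saturate the spores or the color reaction, but the titration will reveal that plateau. An hour may not reach equilibrium, yet I am only asking about IgG that did bind.

Next I consider antibodies to CRM197 and the linker, which the alum control lacks. They could outnumber the anti-sugar antibodies, but neither the spores nor the albumin presents those antigens. To matter, they would need appreciable chance cross-reactivity, which I think unlikely. Ordinary IgG sticking and any background color from the spores should largely subtract out at matched dilutions.

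I therefore expect the corrected signal to track sugar-bound IgG closely, and roughly proportionally within the unsaturated range. It is a relative measure, suitable for titres, and needs calibration to give mass. Competition with free tetrasaccharide would confirm the specificity.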